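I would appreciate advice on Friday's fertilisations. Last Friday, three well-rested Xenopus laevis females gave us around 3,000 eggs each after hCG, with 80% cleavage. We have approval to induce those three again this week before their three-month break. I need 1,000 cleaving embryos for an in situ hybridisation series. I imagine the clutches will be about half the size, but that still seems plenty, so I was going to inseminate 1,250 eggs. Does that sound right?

Expect about 3,000 eggs per frog again, since ovulating once does little to limit the clutch a week later. The likelier weakness is how well those eggs fertilise. Budget for roughly two-thirds of last Friday's proportion: 0.65 × 80% is about 50%. Your 1,250 eggs would then give only around 650 embryos, so inseminate about 2,000, spread across all three females. This reduction is less firmly supported than the unchanged egg number, especially from a starting rate as high as yours. Look at cleavage promptly and fertilise extra eggs if it is low.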